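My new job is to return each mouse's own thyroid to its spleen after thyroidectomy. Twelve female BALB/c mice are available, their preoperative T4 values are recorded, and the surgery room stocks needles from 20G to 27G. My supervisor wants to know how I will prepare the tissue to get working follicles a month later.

I will cut 0.7 mm pieces and take the 20G needle, since soft thyroid squeezes through its roughly 0.6 mm bore. Going bigger risks bleeding. A fine mince sounds better for oxygenation, yet 0.2 mm bits tend to disappear where 0.5–0.7 mm ones last. With circulation back in about two days, I probably have more to fear from shredding follicles than from starving the center. Support for this is limited and labs disagree, so I should first compare sizes at matched mass and inspect the follicles after four weeks.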